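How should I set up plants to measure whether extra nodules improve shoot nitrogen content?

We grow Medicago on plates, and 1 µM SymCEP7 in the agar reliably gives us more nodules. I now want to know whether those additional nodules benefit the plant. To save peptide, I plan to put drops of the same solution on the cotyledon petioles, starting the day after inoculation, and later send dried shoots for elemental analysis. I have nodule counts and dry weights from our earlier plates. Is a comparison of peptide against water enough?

Most people would start with the concentration that already works, but your "extra nodule" group would probably have fewer and later nodules than the controls. The nitrogen comparison would then answer the wrong question.

On Medicago petioles, SymCEP7 promotes nodulation from 10 pM to 10 nM, does nothing detectable at 100 nM, and inhibits at 1 µM. The likely reason for the greater sensitivity is that petiole drops bypass the root endodermis on their way to CRA2, the receptor in the shoot vasculature. Why an excess inhibits is unknown.

Before paying for elemental analysis, do the following.

1. Prepare water and tenfold dilutions from 1 pM to 1 µM. Make the 10 nM positive control carefully, since a tenfold overshoot loses the benefit.
2. Grow about 24 seedlings per dose on sloped, nitrogen-free agar, with shoots off the surface.
3. At four days old, give the petioles 10 µl. Top up to that volume daily for five days, without runoff.
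4. Begin by the time you inoculate. Roots are only briefly susceptible, so your next-day start will probably miss the boost. Evidence on timing is thin, and a late-start group would check it. Any root-treated comparison needs at least 48 hours of pretreatment.
5. Count nodules early and at 14 days. Compare each dose with water as a separate category, using two-sided tests, and repeat independently.
6. If you see no gain, go lower before blaming delivery. Confirm that promotion disappears in cra2 mutants, and that 10 nM raises shoot miR2111 precursor expression after 48 hours only in the wild type.

Then measure nitrogen at a dose you have shown to add nodules, probably 10 nM, and count the nodules on the plants you harvest.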